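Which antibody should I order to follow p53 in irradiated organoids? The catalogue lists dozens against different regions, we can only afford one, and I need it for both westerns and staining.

For human organoids, order the mouse monoclonal DO-1. It recognises the N-terminus, detects wild-type and most mutant p53, and works well for both westerns and staining. It is unsuitable for mouse p53, so for mouse organoids I would choose the rabbit polyclonal CM5, which also avoids mouse-on-mouse background. Skip phospho-specific antibodies, since you need total protein to follow accumulation.

For the first attempt:

1. Collect unirradiated organoids and samples at 2, 4, 8 and 24 hours after 5 to 10 Gy. Expect a faint baseline and a rise within 2 to 4 hours.
2. For westerns, remove the matrix with cold recovery solution, because it distorts protein assays. Load about 20 µg and start DO-1 at 0.2 to 1 µg/ml.
3. For whole mounts, fix in 4% PFA for 30 to 45 minutes, permeabilise with 0.5% Triton, and try 2 µg/ml overnight, looking for nuclear signal. Paraffin sections need heat retrieval.
4. Include a positive control, such as 10 µM nutlin-3a overnight in wild-type organoids.

If you mostly stain human paraffin sections, DO-7 is an equally good buy and also blots well. Check TP53 status before ordering tumour organoid reagents, as missense mutants often stain strongly without irradiation and truncating mutants may give nothing.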